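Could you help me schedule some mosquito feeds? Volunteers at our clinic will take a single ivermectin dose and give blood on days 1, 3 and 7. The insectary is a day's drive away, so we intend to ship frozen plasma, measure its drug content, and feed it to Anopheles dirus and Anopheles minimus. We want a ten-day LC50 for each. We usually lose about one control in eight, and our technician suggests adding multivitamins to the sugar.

Ship the plasma frozen, but restore the red cells before feeding. Fed alone, it would make the drug look weaker against An. dirus and stronger against An. minimus than it is in blood, with no warning from your controls.

1. Mix thawed plasma with fresh, compatible red cells to a hematocrit of 0.45. Multiply the measured plasma concentration by 0.55 to obtain the meal concentration.
2. Before using volunteer samples, compare this mixture with fresh blood spiked to the same partly lethal concentrations. Do so in both species, as equivalence is not established.
3. Provide 5% multivitamin syrup with 5% sucrose for 48 hours from emergence, then change to 10% sucrose. Renew the cotton daily. Two days of vitamins may reduce your control losses, but continuing until the fast can push the An. dirus LC50 substantially upward.
4. Feed at 5–7 days old, following 16–20 hours on water, and hold engorged females on 10% sucrose for ten days.
5. Initially keep some cohort mates unsupplemented, to see whether the vitamins help survival without materially moving the LC50.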